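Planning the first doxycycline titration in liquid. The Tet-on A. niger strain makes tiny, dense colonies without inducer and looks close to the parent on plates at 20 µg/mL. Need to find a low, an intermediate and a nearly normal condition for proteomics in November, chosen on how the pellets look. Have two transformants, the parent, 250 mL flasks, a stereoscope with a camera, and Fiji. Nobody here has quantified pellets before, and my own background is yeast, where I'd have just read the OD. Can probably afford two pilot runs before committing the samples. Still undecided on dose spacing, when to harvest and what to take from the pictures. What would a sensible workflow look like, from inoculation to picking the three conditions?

Use the first pilot to find the responsive range and the second to refine it.

1. Inoculate 10⁶ fresh, filtered conidia/mL into 50 mL of your proteomics medium at 30 °C and 200 rpm. Fix the starting pH, which strongly affects pelleting.
2. Test both transformants at 0, 0.2, 0.6, 2, 6 and 20 µg/mL, with the parent at 0 and 20. Add doxycycline at inoculation and shield from light.
3. At 24 and 48 hours, sample with a cut tip and photograph 50 to 100 separated pellets per flask, with fixed lighting and a scale. Final dry weight replaces OD.
4. In Fiji, threshold and run Analyze Particles for area, Feret diameter, aspect ratio and solidity. Plot flask medians separately against dose, plus the percentage of fungal area in pellets.
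5. Repeat in triplicate with the better behaved transformant and the parent, using twofold steps across the transition. Choose the earliest harvest giving distinct shapes and enough protein while glucose remains.
6. Rank doses by closeness to the parent in diameter, aspect ratio and pelleted percentage. Pick the lowest dose with usable biomass, one about halfway, and the lowest resembling the parent.

Inspect pellet edges before ranking on solidity or the combined "morphology number". If normal hyphae return in patches, the ragged outline lowers solidity while pellets get rounder, so the combined score can stay flat despite real rescue.

Check that the intermediate dose gives intermediate pellets, since a mixture of extremes would blur the proteomics. If low doses yield too little, pool flasks. In November, include the parent with and without doxycycline to identify the drug's own effects.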